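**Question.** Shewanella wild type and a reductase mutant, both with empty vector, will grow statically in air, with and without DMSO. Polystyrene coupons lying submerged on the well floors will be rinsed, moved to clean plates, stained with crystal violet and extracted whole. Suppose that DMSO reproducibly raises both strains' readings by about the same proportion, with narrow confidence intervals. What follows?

**Model answer.** Reducing a whole sample to one value is risky if an unresponsive region contributes most of it, since differences elsewhere are then compressed. Ordinary well assays can suffer this way: anaerobic respiration adds biofilm mainly at the bottom, and a ring enlarged by empty vector can hide a twofold effect.

For that to happen, stain from the air–liquid boundary must enter the extract. These coupons lie below the surface and are stained elsewhere, so any ring stays behind in the growth plate.

The readings can therefore be taken at face value. DMSO increases submerged biofilm in these strains, and this reductase is not required for the increase under these conditions. Report each blank-corrected fold change, with a confidence interval for their difference.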